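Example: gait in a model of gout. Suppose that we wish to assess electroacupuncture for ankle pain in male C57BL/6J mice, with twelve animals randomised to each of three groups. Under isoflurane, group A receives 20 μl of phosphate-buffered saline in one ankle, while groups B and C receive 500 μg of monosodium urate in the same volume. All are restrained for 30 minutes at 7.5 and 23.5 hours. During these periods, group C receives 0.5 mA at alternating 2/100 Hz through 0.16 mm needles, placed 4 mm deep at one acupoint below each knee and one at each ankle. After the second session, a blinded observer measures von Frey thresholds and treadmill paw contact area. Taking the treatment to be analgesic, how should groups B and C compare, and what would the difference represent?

Let's start with what both groups share. The 500 μg of urate in 20 μl is 25 mg/ml, far above its solubility, so the saline leaves it crystalline and both ankles should be inflamed at 24 hours. The isoflurane is long gone by then. Restraint can itself blunt pain, but B receives it too, so we would need it to mask nearly all the hypersensitivity before it hid a treatment effect. That is unlikely, and comparing B with A checks it.

Next we have the needles, which only C receives. A depth of 4 mm is comparable to the width of a mouse ankle, so could we be adding an injury that worsens gait? It would have to rival the crystal arthritis, and two insertions of a 0.16 mm needle beside the joint are unlikely to do that. Any soreness would tend to shrink the benefit.

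The current also makes muscles twitch, and fatigue could slow withdrawal and imitate analgesia. However, 0.5 mA is modest, and we would not expect a weakened leg to restore normal paw placement, so gait gives us a useful cross-check.

We therefore expect C to have higher von Frey thresholds and a larger contact area on the injected side than B, moving towards A without necessarily reaching it. The difference represents short-term relief from the whole treatment, meaning needling plus current and any accompanying arousal, beyond restraint alone. Crediting the current or those particular acupoints would require sham groups.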